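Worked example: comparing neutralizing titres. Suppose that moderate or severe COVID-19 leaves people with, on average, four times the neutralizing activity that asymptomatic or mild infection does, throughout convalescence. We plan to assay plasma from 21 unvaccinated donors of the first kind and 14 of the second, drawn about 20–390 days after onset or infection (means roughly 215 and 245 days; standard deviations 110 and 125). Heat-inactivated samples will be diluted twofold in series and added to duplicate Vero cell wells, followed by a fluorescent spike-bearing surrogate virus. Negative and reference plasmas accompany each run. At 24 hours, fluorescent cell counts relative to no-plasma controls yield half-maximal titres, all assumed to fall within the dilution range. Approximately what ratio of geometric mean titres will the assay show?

A half-maximal titre is the plasma dilution that halves the number of infected cells. Plasma with four times the neutralizing activity can be diluted four times further, which is two steps in this series, so geometric mean titres track the underlying ratio.

Antibodies wane, so could the wide range of sampling times distort the comparison? Both groups span similar times, and only an imbalance between them would bias the ratio. The milder group was sampled about 30 days later on average. Taking a rough half-life of 100 to 200 days at this stage of convalescence, that gap inflates the ratio by about 10 to 25 percent, and by less if titres have levelled off. This is well under one dilution step, and smaller than the sampling uncertainty with 21 and 14 donors. The spread of dates mainly adds scatter within each group.

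The assay should therefore show a geometric mean titre about four times higher after moderate or severe disease than after asymptomatic or mild infection.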